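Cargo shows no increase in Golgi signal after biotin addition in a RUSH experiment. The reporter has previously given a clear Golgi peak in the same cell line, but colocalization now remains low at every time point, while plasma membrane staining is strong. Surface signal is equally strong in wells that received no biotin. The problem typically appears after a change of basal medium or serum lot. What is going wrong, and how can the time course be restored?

Biotin in the new medium or serum is almost certainly releasing the cargo early, leaving no ER pool to chase.

1. Return to the previous medium and serum, or use DMEM with 10% dialyzed serum from transfection onward. RPMI, F-12 and DMEM/F-12 contain biotin. Swapping medium and serum separately identifies the source.
2. If you can't switch, add avidin in excess of the biotin, starting around 0.1 µM for serum traces and 1 µM for RPMI. Wash it out before release.
3. If leakage persists, check hook expression and reduce reporter DNA.

Start with freshly transfected cells, or give stable lines several days to clear surface cargo. Confirm ER retention at time zero, then add 40 µM biotin and sample at 10, 20, 30 and 60 minutes.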